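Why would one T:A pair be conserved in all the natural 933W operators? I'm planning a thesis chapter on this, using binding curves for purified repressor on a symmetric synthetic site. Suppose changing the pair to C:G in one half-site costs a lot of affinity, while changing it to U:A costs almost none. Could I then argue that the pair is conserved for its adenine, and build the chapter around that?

That argument needs the thymine methyl to be irrelevant, and those measurements wouldn't show it. Switching T:A to C:G changes several groups, while uracil tells you only the net energetic effect of removing the methyl.

With this repressor in vitro, there is a conserved position where uracil barely weakens binding but leaves a very different complex. Once protein binds, the substituted half-site becomes extremely hypersensitive to DNase I, while the other half is protected. C:G at that position weakens binding more than fivefold. Putting 5-methylcytosine there brings back full affinity and a nearly normal footprint, with no adenine in the pair at all.

So make a 5-methyl-C:G duplex and measure its Kd alongside your C:G duplex. If it binds clearly more tightly, methyl sensitivity belongs in your explanation.

A practical way to examine the complexes is to label your thymine, uracil and methylcytosine duplexes at a single end of one strand, then digest each with DNase I alone and in the presence of saturating repressor. Use protection of the unchanged half-site to confirm occupancy. Differences that emerge only with repressor point to an altered complex, whose Kd you shouldn't treat as a measure of the native methyl's worth.

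Why would the methyl matter on cytosine yet seem dispensable on thymine? Possibly its loss lets the repressor distort the DNA and regain the energy elsewhere. It is also possible that it contributes little in T:A and just offsets a separate cost of C:G. Neither explanation is established, and you don't need to choose between them to decide what to do, because under either one the uracil result misses the position's sensitivity to a methyl.

Run the cytosine comparison before outlining the chapter, and if the methyl rescues binding, drop the adenine-only argument.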